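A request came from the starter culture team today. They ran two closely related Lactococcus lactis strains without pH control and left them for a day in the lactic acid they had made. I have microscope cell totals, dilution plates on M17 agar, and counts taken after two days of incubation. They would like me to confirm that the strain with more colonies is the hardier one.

Before I sign off, I need to know whether those counts are finished. These cells have been sitting in their own acid, and an injured survivor may take a long while to begin dividing. Being close relatives doesn't guarantee that the strains need equally long. If the apparent loser simply wakes later, I could be advising the team to discard much the hardier culture.

The test costs little. I'll circle the existing colonies, guard the plates against drying, and continue incubation with a daily inspection. I'll hold on to the higher dilutions in case the others become crowded, and keep a sterile plate with them. Once both strains have passed two days in a row without an extra colony, I'll calculate CFU/mL from plates holding about 30–300 and normalize to the microscope totals. Recovery time gets a separate line in my reply.

I'm reserving at least five days, although that figure is borrowed from sparse evidence in E. coli. If nothing more appears, the two-day reading was adequate and I can say so.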